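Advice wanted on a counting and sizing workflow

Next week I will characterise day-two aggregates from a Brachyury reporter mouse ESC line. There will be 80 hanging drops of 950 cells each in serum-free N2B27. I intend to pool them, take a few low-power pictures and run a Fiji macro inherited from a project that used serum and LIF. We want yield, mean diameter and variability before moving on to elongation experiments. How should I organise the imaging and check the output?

In N2B27, a hanging drop with this many mouse ESCs typically develops multiple aggregates of unequal size within two days. Drops in serum with LIF form one, so your inherited macro may treat genuine small aggregates as rubbish. That would lower the yield while making the population look larger and more uniform than it is.

1. Before pooling, photograph roughly ten intact drops. Count every aggregate and calculate the mean per drop, k. This matters most, because pooling destroys that information.
2. Predict the harvest as 80 × k × the fraction recovered.
3. Treat 950/k as the upper limit on average starting cells per aggregate. Diameter scales as k^(-1/3) for equal spheres, so four would each be 63% as wide as a single one. Real sizes will scatter.
4. Use those photographs to choose a magnification that resolves the smallest aggregates, enough fields to cover the harvest, and a debris cutoff that retains them.
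5. Present counts per drop and the complete diameter distribution with your mean.
6. Compare the pooled total with your prediction. A large deficit points to loss, fusion or too high a cutoff. Finding about 80 does not validate the macro.

The evidence behind this expectation is narrow and qualitative, and it does not establish whether serum, LIF or base medium is responsible. Repeat the pilot if you change cells, medium or additives.

For elongation, move to non-adherent, round-bottomed 96-well plates, where cells in N2B27 coalesce. Seed about 300 counted cells per well and explore roughly 200–800. Smaller aggregates may grow poorly, while those above about 600–800 cells tend towards disorganisation or multiple outgrowths. Verify one per well at 48 hours and keep them separate. Reproducible shapes also depend on signal timing, with 48–72 hours working best.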